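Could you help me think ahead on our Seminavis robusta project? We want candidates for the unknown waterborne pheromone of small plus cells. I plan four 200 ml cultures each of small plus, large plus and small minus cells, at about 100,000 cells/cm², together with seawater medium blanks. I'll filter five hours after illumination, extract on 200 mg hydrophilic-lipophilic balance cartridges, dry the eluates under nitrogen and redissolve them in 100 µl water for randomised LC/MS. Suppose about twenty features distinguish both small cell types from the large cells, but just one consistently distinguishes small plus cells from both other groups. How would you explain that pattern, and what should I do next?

The pattern fits the life cycle of Seminavis. Cells become sexually competent only below a size threshold, so the twenty shared features probably reflect size or competence in both mating types. A plus pheromone should depend on both small size and mating type, and few compounds need meet both conditions.

One concern is that extraction could lose or inactivate the pheromone, leaving an unrelated compound as the sole hit. However, hydrophilic-lipophilic balance sorbent retains a broad range of organic molecules, nitrogen drying is mild for nonvolatile compounds, and a waterborne signal should redissolve in water. The nominal 2,000-fold concentration also tolerates substantial losses. Recovery would have to be very poor to hide the signal, which is possible for an extremely polar or labile molecule, but nothing here suggests that.

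Equal cell densities also give the large cultures more biomass, which could contribute to the shared differences. That would not readily explain a feature separating small plus from small minus cells.

The single feature is therefore the leading pheromone candidate, provided it is enriched in small plus cultures and absent from blanks. Next, obtain its accurate mass, isotope pattern and fragmentation spectrum, then fractionate a larger extract. Test the fractions on dark-synchronised small minus cells for cell-cycle arrest and diproline production, alongside plus filtrate, whole extract and a processed blank. Activity in the whole extract will confirm recovery, and activity that follows the feature through a second separation will justify structure determination.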